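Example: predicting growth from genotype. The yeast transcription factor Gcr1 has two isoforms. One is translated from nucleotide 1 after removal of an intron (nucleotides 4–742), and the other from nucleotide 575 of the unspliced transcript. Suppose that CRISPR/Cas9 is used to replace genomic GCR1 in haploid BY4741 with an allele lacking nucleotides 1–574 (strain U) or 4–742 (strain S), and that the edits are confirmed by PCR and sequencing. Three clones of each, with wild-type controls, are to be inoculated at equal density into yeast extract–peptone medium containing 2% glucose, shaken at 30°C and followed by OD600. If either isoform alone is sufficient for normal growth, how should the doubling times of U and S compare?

U and S should have about the same doubling time, and both should match wild type, at roughly 90 minutes in this medium.

The prediction depends on what each allele can make, so it is worth asking whether either strain could still produce the other isoform and grow normally for that reason. In U, deleting nucleotides 1–574 removes both the first start codon and the 5′ splice site, so the spliced isoform cannot be made, while the start codon at 575 remains. In S, deleting nucleotides 4–742 removes the whole intron, including that start codon and the sequence unique to the unspliced isoform. The strains are haploid and the replacements have been verified, so there is no second allele to supply the missing protein.

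Each strain therefore relies on a single isoform. If either is sufficient, both strains will express their glycolytic genes well enough for normal growth on glucose. Plots of log OD600 against time should have the same exponential slope for U, S and wild type, within the scatter among clones.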